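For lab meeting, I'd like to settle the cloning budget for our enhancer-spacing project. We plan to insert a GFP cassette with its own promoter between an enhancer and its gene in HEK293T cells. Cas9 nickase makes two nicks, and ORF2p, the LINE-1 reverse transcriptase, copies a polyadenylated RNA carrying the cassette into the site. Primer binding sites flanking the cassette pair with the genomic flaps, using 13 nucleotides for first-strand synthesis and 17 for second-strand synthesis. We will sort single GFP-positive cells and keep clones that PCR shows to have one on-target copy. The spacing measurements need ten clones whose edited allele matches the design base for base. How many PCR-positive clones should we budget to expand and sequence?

Let's follow one cassette into the genome and see where an exact copy could be lost. It starts as a transcript, which already carries occasional polymerase errors. ORF2p, which I know lacks proofreading, copies it into DNA, and a second strand is then made. An error in the RNA or first strand is copied into its partner, leaving no mismatch to repair. Assuming a 1.5 to 2 kb cassette and a combined two or three errors per ten thousand bases, roughly 55 to 75 percent of inserts would be clean internally. That rate is my estimate, and it could be worse.

Then come the ends. The 13-nucleotide pairing should position the first strand, but ORF2p naturally primes on poly(A) and tolerates poor pairing, so some tail could come along. At the other end, it may run beyond the 17-nucleotide site or add untemplated bases, and the flaps still need trimming and sealing. Either junction could gain or lose a few bases.

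Does the screening remove these? My first worry was LINE-1's habit of truncating, but large truncations lose the promoter or GFP, so sorting discards them before they reach your budget. Purely off-target insertions fail the PCR. However, most substitutions in the promoter, and many in GFP, leave a green cell, and small junction changes give an apparently correct band. Those clones pass both filters, so PCR-positive cannot be counted as exact.

If about half have two perfect junctions, which is the least certain figure here, around a third will match throughout. Thirty clones would then yield ten on average, leaving you short nearly half the time. Forty would give about thirteen, with roughly a nine in ten chance of reaching ten. I am confident that a dozen is too few, but only moderately sure of the fraction.

Budget for forty PCR-positive clones, and sequence the edited allele across the entire cassette and both junctions. Run twenty first, so that their measured yield sets the size of the remaining order.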